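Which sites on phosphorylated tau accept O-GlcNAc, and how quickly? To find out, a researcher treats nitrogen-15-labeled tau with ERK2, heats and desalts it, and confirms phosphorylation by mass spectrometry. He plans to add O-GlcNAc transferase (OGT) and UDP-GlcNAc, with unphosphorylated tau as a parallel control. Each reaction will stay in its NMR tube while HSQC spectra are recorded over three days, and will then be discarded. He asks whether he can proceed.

Question 1. Is there any reason to change the order of the reactions?

There is none here. Phosphorylating first causes trouble when sugar-rich tau must later be enriched on C8, because phosphorylated tau no longer separates detectably by sugar content. His reactions are measured whole in their tubes, so there is no enrichment to lose. His question also requires the phosphate to be present before OGT acts. He should go ahead.

Question 2. How should he measure glycosylation?

He should match the tau, OGT and UDP-GlcNAc concentrations, pH and temperature between the tubes. At each time point, he can estimate a site's occupancy by dividing its glycosylated peak intensity by the total for its glycosylated and unmodified forms. Peaks split by nearby modifications should be summed. Plotting occupancy against time then allows him to compare rates.

Question 3. How should he interpret incomplete modification?

It is normal for OGT acting on tau, and heavy phosphorylation should raise incorporation only modestly. The occupancies in the unfractionated mixtures are exactly what he set out to measure, so he should report them directly.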